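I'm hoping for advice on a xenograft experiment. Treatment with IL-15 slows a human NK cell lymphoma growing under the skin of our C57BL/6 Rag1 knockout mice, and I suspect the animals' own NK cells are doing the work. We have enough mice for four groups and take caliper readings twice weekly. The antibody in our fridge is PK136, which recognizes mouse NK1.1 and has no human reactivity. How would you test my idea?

Use PK136 in a standard depletion experiment. Randomize the mice to IL-15 or vehicle, and split each arm between PK136 and its isotype.

An NK lymphoma does deserve a moment's thought. When a tumor displays the molecule used for depletion, the antibody may shrink it directly and conceal the loss of protective cells. With a mouse line, I would stain for the target first and change the design if it were positive. Your tumor is human and your antibody recognizes only the mouse protein, so there is no need for a knockout line or cell transfers.

Begin antibody before implantation and maintain it throughout treatment. Verify depletion with a separate marker such as NKp46, since bound PK136 can block NK1.1 staining.

Choose one measurement day in advance. Within each antibody arm, subtract the mean log volume with IL-15 from that with vehicle. Then subtract the PK136 difference from the isotype difference. As long as tumors in depleted vehicle mice are well above the detection limit, this estimates the benefit that depends on host NK1.1 cells.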